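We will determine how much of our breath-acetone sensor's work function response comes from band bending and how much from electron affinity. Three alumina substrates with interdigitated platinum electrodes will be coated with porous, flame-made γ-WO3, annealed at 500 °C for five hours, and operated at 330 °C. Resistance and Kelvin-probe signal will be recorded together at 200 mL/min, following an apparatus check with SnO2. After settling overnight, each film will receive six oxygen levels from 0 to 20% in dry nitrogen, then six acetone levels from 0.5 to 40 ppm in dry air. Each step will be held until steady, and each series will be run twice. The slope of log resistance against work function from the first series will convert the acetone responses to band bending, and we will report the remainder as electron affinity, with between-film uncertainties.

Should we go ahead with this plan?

The weak point is the assumption that oxygen changes band bending alone. Your SnO2 check will show that the apparatus works, but cannot establish that for WO3. Drift and film variation worry me less, given the anneal, overnight settling and replication. Water from acetone oxidation could create surface dipoles, but those are part of the response you want to measure.

At 330 °C, WO3 can lose and regain surface lattice oxygen, particularly between dry nitrogen and air. That could change the surface dipole, putting an electron affinity contribution into the calibration itself. If acetone also removes lattice oxygen, both series could follow nearly the same line, and you would report almost no affinity change even if it were substantial. Vacancies spreading into such small grains could also shift the bulk Fermi level, a third term your subtraction omits. I cannot say how large these effects will be, but both could be steady, reversible and alike in all three films, so your uncertainties would not reveal them.

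There is a partial check. For simple barrier-controlled conduction at this temperature, a tenfold resistance change corresponds to about 0.12 eV. Curvature or a markedly different slope would suggest that either affinity is changing or that conduction model does not apply. Agreement would be encouraging, although it would not exclude a bulk shift.

I would hold off on the full campaign and run the oxygen series up and down on one film, looking for that slope without slow tails or hysteresis. If it passes, proceed, describing the split as model-dependent. If it fails, the acetone measurements are still worth making, but report the remainder only as the departure from the oxygen response at equal resistance, without calling it electron affinity.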